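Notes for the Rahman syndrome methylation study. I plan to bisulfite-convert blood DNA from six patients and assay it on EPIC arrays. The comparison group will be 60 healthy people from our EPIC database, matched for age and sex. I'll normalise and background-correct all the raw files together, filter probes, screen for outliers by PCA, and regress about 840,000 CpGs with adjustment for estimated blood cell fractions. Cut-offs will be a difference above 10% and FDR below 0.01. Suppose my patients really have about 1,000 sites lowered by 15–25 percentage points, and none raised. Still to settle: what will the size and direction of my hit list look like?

I'll follow the DNA through the procedure. Bisulfite fragments it as well as converting it, and incomplete conversion makes unmethylated sites look methylated. The chip, staining reagents and scanner then add their own background and dye balance. Because the patients will be processed separately from the database controls, all of these travel with diagnosis, and joint normalisation cannot fully separate them. But how large are they? With good blood DNA on the same array version, residual shifts are typically a few percentage points. They could produce small p-values, yet few should cross a ten-point threshold or erase a twenty-point loss. A conversion failure large enough to do so should show in the control probes and PCA.

The probes also respond to sequence, so a variant beneath one can mimic a methylation change. With six patients, a few carriers can move the mean, but filtering variant-affected and cross-reactive probes should leave only stragglers. Blood extraction likewise pools different cell types, which your adjustment reasonably addresses.

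Could normalisation itself remove the signal? It can flatten a genome-wide shift, but 1,000 sites are only about 0.12% of those tested, far too few to distort the overall distribution.

That leaves detectability. Assuming a between-person standard deviation of roughly 3–5 points, six patients against 60 controls gives a standard error of about 1.3–2.1 points. Even a 15-point loss is then seven or more standard errors, while your FDR cut-off, near p = 0.00001, needs about five.

I therefore expect a list close to the true size, roughly 850–1,000 CpGs, almost all hypomethylated in patients by about 15–25 points. This takes your 10% cut-off to mean an absolute beta difference of 0.10. You will lose some sites to filtering or high variability and may gain a small number of false hits in either direction, but the overwhelmingly downward pattern should be real.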